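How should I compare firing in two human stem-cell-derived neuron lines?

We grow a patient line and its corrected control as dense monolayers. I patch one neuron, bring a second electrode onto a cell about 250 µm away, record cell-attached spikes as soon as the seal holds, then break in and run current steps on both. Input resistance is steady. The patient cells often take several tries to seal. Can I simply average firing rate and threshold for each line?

Best answer: Recordings like yours come from a network that has just been prodded. Fluid leaving the tip and indentation of the membrane open mechanosensitive channels, and the resulting calcium wave can travel several hundred micrometers. Perhaps a third of nearby neurons join in, although this varies widely. For some minutes they have thresholds a couple of millivolts lower and fire about a quarter more. Extra attempts could thus make your patient line look hyperexcitable.

Input resistance does not reveal this. Bath solution in the pipette won't prevent it, and TTX or synaptic blockers won't contain it. What protects you is the wait in step 4.

1. Let the first neuron recover from its own seal, then measure its baseline threshold and firing-versus-current curve.
2. Bring in the second electrode with just enough pressure to keep it clean. Even zero pressure can evoke a weak response.
3. Record the first neuron's voltage meanwhile. The wave moves at around 50 µm/s, so look about five seconds after arrival for a slow depolarization lasting tens of seconds. That marks a likely responder, with or without spikes.
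4. Release pressure, seal and note the time. **Wait ten minutes, or five at the very least, before collecting from either cell.** Every new try restarts the count. Use the same delay for both lines, and never treat it as baseline.
5. Log spontaneous spikes, including cell-attached ones, and only then run the steps.

These timings rest on limited evidence from rat cortical cultures at room temperature, and waiting for the sealed cell itself is precautionary. Check your neurons in pilot pairs by repeating the steps about 2, 5 and 10 minutes after sealing. Compare each cell with its own baseline, keeping responders separate so the others don't dilute the change. Count cell-attached spikes per minute too. Adopt the delay at which threshold and gain have returned and the rate is flat.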